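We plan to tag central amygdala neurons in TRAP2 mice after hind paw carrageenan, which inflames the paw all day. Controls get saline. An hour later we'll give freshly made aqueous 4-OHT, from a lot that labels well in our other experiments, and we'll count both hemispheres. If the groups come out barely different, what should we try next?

Most people would blame degraded 4-OHT, but yours is fresh and known to work.

I'd look at the control, which is an intervention in its own right. A blank that produces the signal you're measuring conceals part of the real response. In red cell assays, buffer alone can burst cells, so a mildly damaging protein looks harmless beside it.

Your saline mice are held and pricked, and the central amygdala responds to both. Dosing at an hour probably records that response, which could persuade you that inflammation recruits few neurons. More drug would be unlikely to help.

Try waiting longer. With formalin, a small amount of evidence indicates that saline labeling remains elevated at two hours and nears baseline by five, while the irritant's labeling lasts. Whether carrageenan sustains amygdala activity as well needs checking. Run carrageenan and saline with two-hour and five-hour delays, and add mice receiving only 4-OHT. Take the delay at which saline resembles that group and carrageenan remains well above it, even if it yields fewer cells.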